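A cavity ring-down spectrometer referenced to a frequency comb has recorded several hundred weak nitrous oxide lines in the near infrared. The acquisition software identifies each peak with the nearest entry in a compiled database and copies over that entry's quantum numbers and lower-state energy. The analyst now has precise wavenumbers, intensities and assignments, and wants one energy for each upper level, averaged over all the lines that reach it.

A transition has wavenumber ν = E′ − E″. Its database record also carries a branch letter, from which J′ is inferred as J″ − 1, J″ or J″ + 1 for P, Q or R. That letter can be wrong while position, intensity and lower state remain right, and a more precise instrument simply inherits it.

The sum T = E″ + ν still gives the true upper energy. Since E′ ≈ G + BJ′(J′ + 1), a line filed under J when it reaches J − 1 falls 2BJ below its group. With B ≈ 0.42 cm⁻¹, that is about 17 cm⁻¹ at J = 20. Averaging therefore mixes states.

It follows that identification must use only the unaffected fields. Pair the entries with the database's parent list by exact lower state, wavenumber within 0.005 cm⁻¹ and equally scaled intensity within a factor of two. Where upper labels conflict, select the allowed trusted level that equals T, amend branch and parity, and then average.

Whether nitrous oxide entries are affected is not established. Count the conflicts, and group directly if they are negligible.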